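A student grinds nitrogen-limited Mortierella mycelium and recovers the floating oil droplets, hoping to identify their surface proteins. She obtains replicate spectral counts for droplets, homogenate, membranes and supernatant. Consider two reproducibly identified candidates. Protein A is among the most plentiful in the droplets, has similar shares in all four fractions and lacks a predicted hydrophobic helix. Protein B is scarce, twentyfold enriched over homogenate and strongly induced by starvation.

Question 1. Which protein deserves the first localization test?

Protein A does, unless it is an obvious contaminant. High abundance is sufficient grounds, whereas requiring enrichment can eliminate genuine coat proteins. Grinding may scatter coat into the controls while debris dilutes the droplet sample. Coat proteins need no predicted anchor, and B's induction does not compensate for its scarcity.

Question 2. Suppose the established coat marker also has ratios near one. Should she start over, or adopt its ratio as her threshold?

She should do neither. Usable preparations can give such ratios, and a threshold near one would separate very little. She should check that the marker is plentiful and that staining reveals whole droplets.

Question 3. How should she order the remaining candidates?

She should calculate counts per residue, express each as a fraction of its sample's total, average the droplet replicates and work downward. Between near equals, enrichment over every control wins, but several plentiful, unenriched proteins should stay. The approach rests on sparse algal evidence, so she must compare each fusion with a neutral lipid dye and expect many misses.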